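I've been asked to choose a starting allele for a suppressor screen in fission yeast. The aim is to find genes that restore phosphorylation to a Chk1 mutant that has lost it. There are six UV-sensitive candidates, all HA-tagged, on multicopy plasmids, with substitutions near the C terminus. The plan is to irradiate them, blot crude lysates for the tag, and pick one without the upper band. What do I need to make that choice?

The screen depends on the allele really having the defect we hope to suppress. A missing upper band can't establish that, even beside a good wild-type shift. Multicopy D469G lacks that band in lysates after UV and is phosphorylated anyway. I could spend months trying to restore something that was never gone.

All six retain serine 345, so I can test the nonshifters at that site. I'll grow enough for 10 mg of protein per sample, untreated and after 100 J/m², including wild type and S345A. I'll lyse with phosphatase inhibitors, pull down with anti-HA and protein A, and divide each eluate between phospho-S345 and HA blots.

A repeatable UV-induced band that S345A lacks takes a candidate off my shortlist, however weak it is. Poor recovery or failed controls mean a rerun. A blank with recovery matching a strongly responding wild type goes down as "no detectable S345 phosphorylation," since trace amounts and other sites remain untested. I'll choose the starting allele from that last group.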